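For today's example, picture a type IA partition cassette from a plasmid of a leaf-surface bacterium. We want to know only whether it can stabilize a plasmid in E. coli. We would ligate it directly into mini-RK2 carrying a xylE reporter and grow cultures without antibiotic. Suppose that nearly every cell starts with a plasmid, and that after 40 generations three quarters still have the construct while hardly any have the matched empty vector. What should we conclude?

Some of you will remember that this assay can hide a working system. The RA3 cassette, placed between lac operators on mini-RK2 in E. coli, looks inactive until lacIq is added to the backbone. That is why, before calling any type IA cassette inactive, we try it with operators and lacIq.

But look at which way our numbers point. The construct stays while the empty vector disappears. The concern applies to a negative result, and ours is plainly positive. Since we only want to know whether the cassette works, ordinary cloning and the ordinary analysis are enough. Let us walk through them.

You begin with two plasmids that differ only by the cassette, in the same strain. Grow several independent transformants of each under selection, wash away the antibiotic, and plate a sample on nonselective agar. That starting sample tells you that neither plasmid had a head start.

Now dilute each culture a thousandfold into antibiotic-free broth and let it grow back. That is about ten doublings. Plate after two such rounds and again after four, which gives you 20 and 40 generations.

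Spray the colonies with 10 mM catechol. Those carrying xylE turn yellow, and in E. coli this gives the same answer as replica plating in less time. Divide yellow colonies by total colonies for each culture at each time.

Read the empty vector first. Mini-RK2 can be very stable on its own, and then high retention would tell you nothing about the insert. In our example the empty vector is nearly gone, so the control has done its job. Then read the construct, which is still in three quarters of the cells.

There is nothing to rebuild. Plot the two retention curves together, and write down that the cassette stabilizes this vector in E. coli.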